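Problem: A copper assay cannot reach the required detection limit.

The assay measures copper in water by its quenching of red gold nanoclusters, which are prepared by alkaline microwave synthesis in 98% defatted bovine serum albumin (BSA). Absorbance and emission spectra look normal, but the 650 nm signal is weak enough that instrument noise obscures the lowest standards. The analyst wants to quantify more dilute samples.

Add six equivalents of palmitic acid to the next batch, either beforehand or straight after synthesis. The mass needed is 6 × BSA mass × 256/66,400, delivered in ethanol. Simply remaking the probe will not help, because defatted albumin lacks bound fatty acids that brighten the clusters. Replacing them lifts quantum yield by roughly 25%. For use without additives, buy BSA of at least 98% purity that retains its fatty acids. A better detection limit is not guaranteed, so rerun blanks and standards alongside a probe given ethanol alone.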